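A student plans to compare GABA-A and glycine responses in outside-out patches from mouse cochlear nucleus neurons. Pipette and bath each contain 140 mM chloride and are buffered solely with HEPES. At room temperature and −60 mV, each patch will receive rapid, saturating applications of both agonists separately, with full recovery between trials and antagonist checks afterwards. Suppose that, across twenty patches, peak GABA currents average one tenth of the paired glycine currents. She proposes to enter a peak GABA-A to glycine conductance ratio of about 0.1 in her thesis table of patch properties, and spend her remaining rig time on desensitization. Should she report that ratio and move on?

A current ratio equals a conductance ratio when both responses have the same driving force. GABA-A and glycine receptors differ somewhat in bicarbonate permeability, but solutions buffered solely with HEPES contain very little bicarbonate. With symmetrical chloride, both currents should reverse near zero, so the driving force at −60 mV cancels.

HEPES itself deserves consideration, since organic buffers can affect anion channels, and protons and trace zinc modulate both receptors. There is no good reason, however, to expect anything approaching a selective tenfold suppression in ordinary recording solutions, and saturating agonist reduces the influence of shifts in affinity. High concentrations of GABA can also activate glycine receptors weakly, which could matter when the glycine response is so much larger, but the antagonist checks address that directly.

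Desensitization could truncate the GABA peak if delivery were slow or trials too close together. Rapid application and full recovery make this a small concern, and recovery also argues against substantial rundown. Applying the agonists separately avoids interference between simultaneous responses, while small patch currents and a large pipette chloride reservoir limit voltage errors and chloride shifts.

Excision samples mostly somatic membrane and removes cytoplasmic influences, so the ratio need not describe synapses. Nor does it count receptors, whose unitary conductances and open probabilities differ. Her entry claims neither of those things, because it is a peak conductance ratio in a table of patch properties, supported by twenty paired measurements.

She can report about 0.1 with good confidence and move on to desensitization.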